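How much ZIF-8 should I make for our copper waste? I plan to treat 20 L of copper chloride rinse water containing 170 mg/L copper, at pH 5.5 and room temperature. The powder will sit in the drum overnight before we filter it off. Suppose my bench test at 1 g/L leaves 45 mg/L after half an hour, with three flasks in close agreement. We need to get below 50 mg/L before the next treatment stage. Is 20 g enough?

Most people would scale straight up from the flask and assume that the extra hours can only help. But ZIF-8 under these conditions can capture copper quickly and then give some back. Half-hour uptake can overstate the settled value by roughly 20–30%, enough to miss your target however well the flasks agree. Labs differ in what they find, so test your rinse water instead of applying a correction.

Run three flasks and a sorbent-free blank. Measure pH and promptly filtered copper at 10, 20, 30, 75 and 120 minutes and 24 hours, continuing if it is still changing. If copper climbs beyond the replicate scatter, pass a late sample through a finer filter. A rise that remains indicates release.

Plateau uptake is q = (C₀ − C)V/m, using the starting and plateau concentrations, solution volume and initial powder mass. For 20 g to suffice, q must exceed 120 mg/g.

Make 20 g if copper settles below 50 mg/L and stays there overnight. Otherwise, repeat the series with more powder, since dose may change the behavior, and scale up the dose that passes.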